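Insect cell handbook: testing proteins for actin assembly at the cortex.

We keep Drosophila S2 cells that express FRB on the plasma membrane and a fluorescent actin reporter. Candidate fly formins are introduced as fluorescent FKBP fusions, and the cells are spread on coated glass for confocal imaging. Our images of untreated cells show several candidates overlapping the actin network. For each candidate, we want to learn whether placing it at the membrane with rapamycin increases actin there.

A candidate held by actin may hardly reach the anchor and so be wrongly scored as inactive. Such a protein must be freed before it can be captured.

1. Include free FKBP in a separate color. It shows whether the drug and anchor work in each cell.
2. Try 1 µM rapamycin by itself. If both proteins relocate within minutes, no release is needed. If neither does, fix the drug or anchor. If only free FKBP does, continue below. Avoid day-long incubations, which can be toxic.
3. Take baseline images of fresh cells, then add **500 nM latrunculin A together with 1 µM rapamycin**. Latrunculin dismantles the filaments, and rapamycin traps the liberated protein at the membrane.
4. Acquire at least one frame a minute for roughly 15–20 minutes. Move on when the candidate is at the membrane and micron-sized actin foci have formed. These nodes may last only about five minutes, so slower imaging can miss them.
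5. **Wash three times in about three minutes with latrunculin-free medium containing 1 µM rapamycin**, at culture temperature. Leave the last wash on, so that the candidate stays anchored while actin returns.
6. **Resume imaging at once**, since regrowth starts in two or three minutes. Continue for tens of minutes.
7. For both candidate and actin, divide mean intensity in the outer 1 µm by mean cytoplasmic intensity. Plot each region too, because a dimmer interior alone raises the ratio.
8. Repeat the pulse and washes without rapamycin to see ordinary recovery. A positive candidate should give more edge actin and less interior network than this control.

These settings rest on one overexpressed formin, DAAM1, in few cells, so retune them for S2 cultures. Latrunculin is unlikely to free proteins held by other structures. The readout concerns recovering cells, and claiming direct polymerization requires further tests, such as recruiting an assembly-defective mutant.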